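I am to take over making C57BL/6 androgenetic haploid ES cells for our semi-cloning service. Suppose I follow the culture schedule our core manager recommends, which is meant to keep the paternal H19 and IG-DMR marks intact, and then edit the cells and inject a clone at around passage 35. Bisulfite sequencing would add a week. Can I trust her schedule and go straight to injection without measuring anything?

Her schedule is sound for this strain: a2i/LIF and feeders throughout, derivation in DMEM with 15% serum, then serum-free N2B27 after one or two passages. Staying in the serum medium gradually costs both imprints, while outgrowths begun in N2B27 can't be passaged. Switching preserves both to about passage 60.

I still can't skip the measurement, because a minority of subclones have reduced H19 methylation and give fewer pups. I'll follow her schedule, sequence both regions early, about every ten passages and after editing, and inject a highly methylated clone.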